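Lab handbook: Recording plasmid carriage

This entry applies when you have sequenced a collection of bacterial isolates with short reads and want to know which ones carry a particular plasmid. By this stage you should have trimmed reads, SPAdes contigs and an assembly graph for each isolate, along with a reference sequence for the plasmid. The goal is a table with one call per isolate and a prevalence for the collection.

Never record a negative until you have examined the reads. SPAdes can drop an entire plasmid even when the reads are sufficient to rebuild it.

1. Search the assemblies, and mark isolates without a match as pending. An empty graph search confirms nothing, because the final graph and the contigs come from the same simplification. Expect a few percent of plasmids to vanish from both, although yours may fare very differently.

2. Map the trimmed reads of every pending isolate to the plasmid and its own assembly together. Including the assembly exposes shared sequences as ambiguous. Do this even for deeply sequenced isolates, since good depth does not rule out loss.

3. Calculate breadth as covered plasmid bases divided by plasmid length. Calculate relative depth as median plasmid depth divided by median chromosomal depth. Take thresholds from confirmed carriers and negative controls, because this mapping procedure has not been formally validated.

4. Record presence when coverage is nearly complete and depth resembles that of carriers. Coverage of mobile elements alone does not count, as they also occur elsewhere. Very low relative depth may mean contamination or carriage by few cells.

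5. Reassemble with plasmidSPAdes and search again, particularly after positive mapping or when the reference is distant. It can recover what the standard run discarded, as may other assemblers or k-mer settings. Failure does not prove absence, because it misses plasmids with chromosome-like coverage.

6. Settle doubtful cases by PCR on the sequenced extract, so that both tests examine the same DNA.

7. Write "not detected in the reads" when adequately deep reads show no plasmid-specific coverage. Loss during culture, extraction or library preparation remains possible. Label unchecked isolates "not detected in the assembly", and give prevalence as a minimum while any remain.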